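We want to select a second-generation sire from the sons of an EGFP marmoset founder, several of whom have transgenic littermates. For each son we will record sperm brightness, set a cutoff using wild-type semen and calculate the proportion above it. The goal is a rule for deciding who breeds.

Start with how the proportion arises. Sperm can shift in brightness as one population. Model log brightness as a normal peak with mean m and standard deviation s. For cutoff c, the positive proportion is

p = 1 − Φ((c − m)/s),

where Φ is the standard normal cumulative distribution. A peak 1.5 standard deviations below the cutoff gives about 7%, and one 0.43 below gives about 33%. The share of sperm bearing the transgene appears nowhere.

Nor does a high m establish carriage. A non-carrier with a transgenic littermate can reach about a third positive after thorough gating, while a founder under a tenth can transmit. The rule must therefore use sperm PCR, with host-gene, wild-type and diluted carrier controls.

For confirmation, note that DNA from blood or untreated skin is the son's plus his littermate's, so either could supply a positive. Remove the second term by culturing skin fibroblasts, freezing, thawing and reculturing for at least 5 days, then amplify the transgene and beta-actin. Breed a son when both sperm and depleted fibroblasts are PCR-positive.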